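An assay misses real activity when its signal needs something extra to happen.

Counting a mild Newcastle disease vaccine vector by cell damage requires infected cells to look sick. Cell lines that change only subtly give falsely low counts, even though the vector has infected them.

Similarly, an actin-like protein from a salt-loving microbe forms filaments that pellet in a centrifuge but give no light-scattering signal, probably because they must first gather into bundles. In both assays, the event occurs unseen.

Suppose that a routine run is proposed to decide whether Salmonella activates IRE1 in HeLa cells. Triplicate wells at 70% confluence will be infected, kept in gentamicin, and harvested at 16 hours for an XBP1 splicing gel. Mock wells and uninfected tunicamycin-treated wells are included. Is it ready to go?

This gel also has a second requirement that could hide a positive. Where those assays need damage or bundling, it needs the ligase RTCB to rejoin what IRE1 cuts. During infection, IRE1 can signal to JNK while splicing stays flat, possibly through RTCB loss, so an active sensor could be logged as inactive. Laboratories disagree about this, so add these checks first.

1. Collect RNA and protein, with phosphatase inhibitors, at 1, 4, 8 and 20–24 hours.
2. Divide phospho-Ser724/total IRE1 by the time-matched mock ratio.
3. Blot RTCB and phospho/total JNK, confirming IRE1 dependence by knockdown.
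4. Score reproducibly increased phosphorylation as activation, even with flat splicing, and record splicing separately.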